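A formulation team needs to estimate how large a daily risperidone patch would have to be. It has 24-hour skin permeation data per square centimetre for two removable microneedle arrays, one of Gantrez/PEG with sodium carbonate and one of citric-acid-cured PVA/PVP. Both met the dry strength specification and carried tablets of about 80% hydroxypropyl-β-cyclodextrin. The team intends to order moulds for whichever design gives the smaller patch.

To a first approximation, area equals daily dose divided by daily delivery per unit area. Delivery requires the tablet to dissolve, which bathes the needles in cyclodextrin. Limited evidence suggests that Gantrez/PEG can then shed tips, while PVA/PVP holds together. Drug still permeates, and dry testing precedes the exposure, so neither measurement establishes removability.

Sizing therefore needs another input: tip loss = 100 × truncated needles / original needles. Obtain it by magnifying arrays and unwiped skin after 24 hours under the actual tablet, with glucose-substituted controls to isolate cyclodextrin's effect. Calculate areas only for combinations that emerge whole.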